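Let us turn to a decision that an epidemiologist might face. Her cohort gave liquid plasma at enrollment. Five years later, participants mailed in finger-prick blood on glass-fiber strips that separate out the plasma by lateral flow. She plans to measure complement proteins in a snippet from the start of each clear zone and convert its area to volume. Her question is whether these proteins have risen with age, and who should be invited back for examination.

She could report a rise that never happened and recall healthy people. Material adjoining the red cells can yield almost double the protein per area, while farther out the decline is gentle. So she should throw away the first 5 mm and extract a single piece spanning 5 to 20 mm. When replicate strips shift as a whole, she should multiply each response by average total protein over that strip's total, saving raw values to preserve real differences between people. Support for these distances is slim, so she should first section spare strips to confirm them.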